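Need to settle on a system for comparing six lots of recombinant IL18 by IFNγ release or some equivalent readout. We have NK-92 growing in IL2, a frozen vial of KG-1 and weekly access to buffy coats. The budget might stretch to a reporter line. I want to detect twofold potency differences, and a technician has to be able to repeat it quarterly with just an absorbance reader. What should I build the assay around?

I'd buy HEK-Blue IL-18 reporter cells, which are easy to run reproducibly and save on ELISA kits.

1. Bank early passage cells and freeze single-use aliquots of one reference lot at −80°C with carrier protein.
2. Plate about 50,000 cells per well with ten threefold dilutions from 10 ng/ml, in duplicate, including the reference on every plate.
3. Incubate overnight, develop supernatants with QUANTI-Blue and read at 620 to 655 nm.
4. Fit parallel four-parameter curves and average relative potency over three independent runs. Include half-strength reference to prove you can resolve twofold.

If money is short, use KG-1 with a fixed 10 ng/ml TNFα and an IFNγ ELISA at 24 to 48 hours. NK-92 responses shift with IL2 history, and buffy coat donors vary too much for quarterly comparisons.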